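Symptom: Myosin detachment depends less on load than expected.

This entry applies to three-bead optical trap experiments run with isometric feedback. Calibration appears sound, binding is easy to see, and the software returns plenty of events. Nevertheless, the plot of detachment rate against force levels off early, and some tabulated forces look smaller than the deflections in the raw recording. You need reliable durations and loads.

**Possible cause:** Bead covariance can rise fleetingly during an attachment, cutting it into pieces even under peak-to-peak detection. Early pieces then have a loaded "baseline" subtracted, pushing their forces toward zero.

**Diagnosis:** Display event boundaries over the force on the motor bead, whose trap is steered. Look for supposed detachments during which load persists. If there are none, seek another cause.

**Remedy:** Return to the unfiltered candidates, because raising the minimum duration cannot restore broken events. Close each gap that meets both criteria: it spans less than twice the covariance window, and force does not come back within noise of the local unbound level. Then apply a dead time of twice the window, remeasure forces using the baseline after each final detachment, and refit with the dead time accounted for.

**Cautions:** The force criterion says little near zero load, and slow feedback can mask real release. The gap limit is provisional, so test others, compare with the original fit, and record the fraction merged.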